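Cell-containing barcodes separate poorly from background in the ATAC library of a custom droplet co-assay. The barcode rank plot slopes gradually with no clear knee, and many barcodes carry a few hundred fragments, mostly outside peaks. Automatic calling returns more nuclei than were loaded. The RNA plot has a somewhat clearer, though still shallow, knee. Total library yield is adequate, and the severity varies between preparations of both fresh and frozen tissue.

The likeliest cause is ambient chromatin from damaged nuclei, tagmented and then distributed among empty droplets. That fits the off-peak fragments and variation between preparations.

Inspect DAPI-stained nuclei just before loading, and amplify some nuclei-free supernatant. Abundant ATAC product supports this diagnosis. Shorten lysis, halve the detergent, and clean nuclei through iodixanol or by sorting before tagmentation, washing gently afterwards.

If the supernatant is clean, compare droplets before and after cycling, since merging calls for fresh surfactant. Otherwise, suspect barcode carryover and remove leftover primers with exonuclease I before pooled amplification. Barcodes sharing many identical fragments suggest multiple barcodes per droplet and can be merged.

Existing data are often salvageable by calling nuclei jointly on RNA counts, TSS enrichment and fragments, starting near 1,000 fragments and adjusting per sample.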